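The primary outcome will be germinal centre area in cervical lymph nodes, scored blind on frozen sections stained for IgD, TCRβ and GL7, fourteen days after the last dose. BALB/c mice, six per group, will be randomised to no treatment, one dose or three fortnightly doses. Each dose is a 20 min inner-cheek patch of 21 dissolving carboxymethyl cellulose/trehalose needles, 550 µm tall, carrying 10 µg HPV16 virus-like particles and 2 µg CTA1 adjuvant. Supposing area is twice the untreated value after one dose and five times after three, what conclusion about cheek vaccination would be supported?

Let's start with what we are measuring. A GL7-positive, IgD-negative area within a follicle, with TCRβ marking the T cell zone, is a sound identification of a germinal centre. Since the comparison mice are untreated, we need to ask which parts of the patch could enlarge it.

First we have the punctures and the needle material. Twenty-one tiny wounds will cause brief inflammation and admit some oral bacteria, while the cellulose may linger in phagocytes. But germinal centres need antigen and sustained T cell help. Trehalose and carboxymethyl cellulose supply no protein antigen, the cheek heals within days, and these nodes already meet oral microbes constantly, which is included in our baseline. To explain the result, that brief insult would have to hold the area at two to five times normal a fortnight later. A small contribution is possible, but it is an unlikely rival to 10 µg of repetitive virus-like particles, which are very strong germinal centre inducers.

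Next we have CTA1, which is a foreign protein as well as an adjuvant. Some of the responding cells may recognise it, and it may amplify bystander responses. We would expect the particles to dominate, with five times the mass and a multivalent surface. In any case, CTA1 is part of the vaccine, so this limits what we say about specificity without undermining an effect of vaccination.

We can therefore conclude that cheek vaccination with this adjuvanted patch induces a germinal centre response in the draining cervical nodes, and that the three-dose schedule gives a larger response than one dose, fourteen days after the last application. A blank patch would confirm that the procedure contributes little. Claims about the HPV-specific share, the need for CTA1 or protection would require antigen-specific staining, a group without adjuvant or neutralisation assays, respectively.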